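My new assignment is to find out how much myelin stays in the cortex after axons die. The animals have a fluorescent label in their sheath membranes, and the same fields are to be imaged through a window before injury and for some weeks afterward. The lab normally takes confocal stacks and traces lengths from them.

What will count as missing? A degenerating sheath can thin to faint bridges between bright pieces, and confocal may show those bridges as empty space. Subtracting them would probably inflate myelin loss. I therefore need two-photon imaging from baseline onward, with settings chosen to reveal bridges in affected sheaths. My traces will include that membrane and exclude only lost ends and signal-free gaps beyond roughly 1.5 µm, giving a percentage of starting length. Since the evidence is qualitative, I should compare both modes on affected and healthy sheaths during one session.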